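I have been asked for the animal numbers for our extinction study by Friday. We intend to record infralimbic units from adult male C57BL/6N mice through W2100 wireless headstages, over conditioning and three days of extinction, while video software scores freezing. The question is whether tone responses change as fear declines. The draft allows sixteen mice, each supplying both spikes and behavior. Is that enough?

Sixteen works only if the recorded mice give scorable freezing. Males of this strain wearing this transmitter move with difficulty and rest it on the floor or wall, nose down or head tilted. The software counts both that rest and true freezing, so I could end up with good spikes and no extinction curve.

I need three or four implanted, unconditioned mice first. I'll film them side-on in our chamber, one full session with the transmitter and one without, in counterbalanced order, and compare immobility and propping times. If either rises, I'll try lighter hardware or a counterbalanced tether and refilm, since I can't budget on those working.

Normal posture and mobility would let the sixteen do both jobs. Persistent propping would restrict them to tone-versus-baseline firing, with freezing measured in other mice given the same protocol without transmitters. I would lose bout alignment and sorting by freezing level, and couldn't claim equal learning across cohorts.

I'll request thirty-six: four for the pilot, sixteen for recording, and sixteen for behavior if needed.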